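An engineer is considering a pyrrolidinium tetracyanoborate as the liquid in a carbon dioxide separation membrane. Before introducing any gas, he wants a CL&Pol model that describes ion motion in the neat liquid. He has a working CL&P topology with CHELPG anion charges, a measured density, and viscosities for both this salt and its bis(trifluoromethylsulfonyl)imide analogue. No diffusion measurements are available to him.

**Question 1. Why is it risky simply to add Drude particles to his topology?**

Success without polarization does not validate charges for use with it. Tetracyanoborate carrying CHELPG charges can gather into clusters in CL&Pol, making both ions something like four to seven times too sluggish. One possible reason is that the fit leaves the interior atoms poorly determined and induced dipoles exaggerate the resulting field errors.

**Question 2. How should he build the model?**

He should use atomic dipole moment corrected Hirshfeld (ADCH) charges. First, he optimizes the anion and passes its wavefunction to Multiwfn. The analysis divides the electron density among the atoms, then replaces each atomic dipole with nearby charges that reproduce it and add to zero. Second, he averages the corrected charges over equivalent atoms and imposes q_B + 4q_C + 4q_N = −1, leaving them unscaled. Third, he writes them into the topology and only afterward adds Drudes, so that every core–Drude pair carries its ADCH charge. Fourth, he applies Lennard-Jones well-depth scaling exclusively to cation–anion interactions and confirms this in the pair coefficient file. Extending it to all pairs can speed diffusion by a factor of ten to twenty.

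**Question 3. How can he judge the result with the data he has?**

The approach has little backing beyond phosphonium salts at 298 K, so he should also run a CHELPG version that differs only in anion charges. For each, he compares density with experiment and looks for short-range growth in the anion–anion radial distribution function relative to CL&P. He then simulates the analogue, expecting the less viscous liquid to diffuse faster. Clusters with slow motion point to the charges, whereas low density with rapid motion points first to the scaling. Getting the trend across cations right would settle nothing, since that can happen with unsuitable charges too.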